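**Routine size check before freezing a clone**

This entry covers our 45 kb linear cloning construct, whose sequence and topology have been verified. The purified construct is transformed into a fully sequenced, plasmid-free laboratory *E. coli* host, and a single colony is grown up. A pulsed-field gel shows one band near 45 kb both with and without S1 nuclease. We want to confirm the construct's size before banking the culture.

Reading matching bands as one plasmid can undercount in uncharacterized strains, where a circle may stay in the untreated well and join the band after S1. Those strains need replicon-specific blots that include the wells, and a single-cut topology test.

1. Check the strain's history. This plasmid-free host received one verified construct, so there is no source of an unknown circle.
2. Size the untreated band against a linear ladder, because the construct is already known to be linear.
3. Record the expected size and freeze the culture. No blot is needed, since the band matches the only plasmid introduced.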